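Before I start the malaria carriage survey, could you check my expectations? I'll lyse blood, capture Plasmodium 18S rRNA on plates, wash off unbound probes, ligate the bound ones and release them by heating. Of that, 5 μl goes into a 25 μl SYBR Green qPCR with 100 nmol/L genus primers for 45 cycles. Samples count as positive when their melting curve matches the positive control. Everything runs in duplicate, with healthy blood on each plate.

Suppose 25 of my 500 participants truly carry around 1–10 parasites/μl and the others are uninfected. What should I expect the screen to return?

Your first consideration is whether enough target reaches the PCR at 1 parasite/μl. Each parasite carries roughly thousands to tens of thousands of 18S rRNA copies. If you lyse around 10 μl of blood, you start with about ten parasites and perhaps 100,000 targets. Even if only 1% makes it through capture, ligation and transfer, that leaves about a thousand templates. Lysis disperses the RNA, so taking 5 μl afterward adds little sampling risk. The original blood volume matters more: at that density, 1 μl would contain no parasite about 37% of the time, whereas 5 μl would be empty less than 1% of the time.

The other concern is false positives among your 475 uninfected participants, since even 1% would add about five. Forty-five SYBR cycles can bring up primer dimers, but your low primer concentration discourages them, and they usually melt differently from the intended product. Washing and the need for ligation also strongly limit amplifiable product without target. Carryover of real amplicon would pass the melt check, but contamination frequent enough to distort your count should generally show up in the healthy blood or as discordant duplicates. Nothing you describe makes it especially likely.

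With several microliters or more of well-preserved blood per sample, you should expect about 25 positives, or 5% carriage, with matching melt peaks in both wells, and about 475 negatives. An occasional negative may amplify late with a different melt, and any discordant pair should be repeated from lysate. The positives will establish Plasmodium carriage at the genus level, without identifying the species.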